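A spin through a sucrose cushion separates zebrafish nuclei from cytoplasm before Cas9 editing of an injected plasmid is measured. Without it, good guides can look dead, probably because unedited plasmid in the cytoplasm floods the assay.

Plant biologists make their separation with a pen, marking root tips as seedlings go onto the inhibitor fluridone. Branching rises above the mark and falls below it, so an undivided count may show nothing. Both precautions keep a responding part from being lost among parts that behave otherwise.

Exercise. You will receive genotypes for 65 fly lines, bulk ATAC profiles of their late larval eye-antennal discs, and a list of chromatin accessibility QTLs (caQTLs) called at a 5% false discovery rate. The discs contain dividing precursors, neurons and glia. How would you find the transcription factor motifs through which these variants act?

Solution. The list merges variants acting in different cells. Those disrupting a neuronal factor's sites correspond to the nuclear plasmid, or to one root zone. Unrelated variants and inert motif matches elsewhere need not oppose them, as the root zones do, since mere numbers can make the factor look irrelevant.

Your separation can be made on a computer. Use a single-cell ATAC atlas of late larval discs, from any suitable stock, to list the regions open in each cell type. Keep only the caQTLs and tested, non-associated SNPs inside one set, score both alleles, and call a motif altered when the scores differ enough, trying several cutoffs. Compare the two groups by Fisher's exact test, repeat for every set, and correct across all tests. Finally, run a pooled comparison to catch factors active throughout the disc.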